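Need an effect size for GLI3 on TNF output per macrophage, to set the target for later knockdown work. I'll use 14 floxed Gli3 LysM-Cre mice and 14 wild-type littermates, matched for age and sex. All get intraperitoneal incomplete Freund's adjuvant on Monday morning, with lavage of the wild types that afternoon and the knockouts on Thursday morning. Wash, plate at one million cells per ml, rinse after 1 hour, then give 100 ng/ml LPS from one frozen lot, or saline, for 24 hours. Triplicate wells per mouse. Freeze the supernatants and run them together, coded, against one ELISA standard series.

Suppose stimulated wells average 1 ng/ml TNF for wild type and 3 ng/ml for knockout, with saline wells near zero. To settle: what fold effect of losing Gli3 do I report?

The ratio of 3 to 1 ng/ml measures a genotype effect per macrophage only if both sets of wells hold similar numbers of comparable macrophages. Losing Gli3 might itself alter recruitment or maturation, but the schedule introduces a much larger and more certain difference. Wild types are lavaged a few hours after adjuvant, and knockouts after about 72 hours.

Within hours, the inflamed peritoneum is dominated by neutrophils, and many resident macrophages become unrecoverable. By three days, it holds many more monocyte-derived macrophages. Plating equal total cells therefore gives unequal macrophage numbers. The rinse does not correct this, because removing neutrophils simply leaves fewer cells, and those that stay make little TNF. As a rough illustration, macrophage fractions of 20% and 60% would produce the entire threefold difference. Counting adherent cells would not rescue the comparison either, since early and elicited macrophages respond differently to LPS.

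No fold effect of Gli3 can be reported, because genotype is completely confounded with harvest time, and threefold should not become the knockdown target. Both genotypes should be harvested together at the same interval, such as 72 hours, with macrophage content checked by flow cytometry and TNF normalised to adherent macrophage number.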